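Enzyme cycling is meant to measure oxidised glutathione in a drop of blood. A protective reagent must first be extracted, and I read that using dichloromethane makes samples read low against unextracted standards when extract makes up much of the reaction. Dissolved solvent probably inhibits the enzyme. Octanol, which barely enters water, largely avoids this.

My other reading concerned PCR for a mycoplasma in sheep. Nasal extracts can test negative neat and positive when diluted, possibly because there is less background DNA to interfere. What links the two for me is that a weak signal may reflect what else went into the tube.

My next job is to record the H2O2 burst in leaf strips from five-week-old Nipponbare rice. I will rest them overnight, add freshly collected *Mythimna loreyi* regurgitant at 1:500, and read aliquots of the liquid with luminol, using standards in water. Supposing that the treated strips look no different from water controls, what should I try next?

My aliquots will also contain something that my standards lack. Regurgitant stands where the solvent or swab material stood, with luminol as the vulnerable reaction. I could mistake lost light for a feeble elicitor, add more, and deepen the interference.

In fact, this insect's crude secretions suppress luminol at my intended dilution, sometimes hiding the strip response altogether. I can't borrow the PCR solution, since the leaves would receive less elicitor. Heating probably won't remove the small molecules implicated. As with the blood assay, I need to keep the offender out.

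I will dialyze unheated regurgitant against cold water with a 3.5 kDa membrane and keep the inside fraction. A 2 µM H2O2 spike should then give nearly the same gain as in water, and if it falls well short I will dialyze longer. Then I will treat strips at 1:100 and read at zero, one, three and five hours.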